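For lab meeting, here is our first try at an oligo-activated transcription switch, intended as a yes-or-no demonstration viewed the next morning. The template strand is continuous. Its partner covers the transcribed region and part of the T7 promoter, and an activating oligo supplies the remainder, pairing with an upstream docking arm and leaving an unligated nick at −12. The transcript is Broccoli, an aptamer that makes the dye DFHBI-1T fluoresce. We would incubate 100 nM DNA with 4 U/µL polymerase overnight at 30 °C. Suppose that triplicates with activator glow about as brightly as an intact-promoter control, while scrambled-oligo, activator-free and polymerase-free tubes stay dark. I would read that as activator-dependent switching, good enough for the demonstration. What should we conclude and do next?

The main thing to examine is the overnight endpoint, because the signal can run out of room long before morning. You have not given the dye concentration, but if it is a typical 10 to 40 µM, then 100 nM template needs only 100 to 400 folded transcripts per molecule to use it all. At one transcript a minute, that takes roughly two to seven hours. Nucleotide depletion could impose a similar ceiling. A nicked promoter several times slower than the intact one could therefore catch up, so equal brightness does not establish equal rates. Your demonstration only asks whether the tube lights up, however, so this does it no harm.

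The long incubation could also let a leak catch up. The template strand is continuous, and the polymerase is plentiful, so even weak initiation at the incomplete promoter has some sixteen hours to accumulate product. If the activated reaction filled the dye in two hours, a leak of five percent would reach about 40 percent of full brightness by morning. That would have been my real worry, but your activator-free tubes stay dark over the same period. They have passed the very test that most favours leakage.

Could the glow have another source? Dye binding to the DNA does not fit the dark polymerase-free tubes, and a general effect of adding an oligo does not fit the dark scrambled control. Transcription of the short activator alone would not make Broccoli, since it does not encode the aptamer. Nor is it surprising that the nick is tolerated. From what I know of T7 polymerase, it recognises duplex DNA from about −17 to −5 and does not need an unbroken non-template backbone there, while the docking arm holds the short promoter segment in place.

With those results, I would be confident in your reading of sequence-specific, activator-dependent switching at an overnight endpoint. Go ahead with the demonstration exactly as designed, and show the activated tubes beside the controls you already have.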